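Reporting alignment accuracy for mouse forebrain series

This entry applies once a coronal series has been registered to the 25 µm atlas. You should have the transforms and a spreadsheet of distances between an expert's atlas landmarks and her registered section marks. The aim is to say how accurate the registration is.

These distances arise when an expert picks a point and software moves it. Both err, and her share can dominate even when she is consistent.

1. Build a warped, resliced atlas stack, so that its mapping G is known.
2. Obtain her blind marks h and the usual registration T on it, to score each independently.
3. Using atlas landmarks a and their true stack positions s, tabulate expert error |G(h) − a|, registration error |T(s) − G(s)| and combined error |T(h) − a|.
4. Present your spreadsheet alongside as combined error, noting that undamaged simulated sections favour the software.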